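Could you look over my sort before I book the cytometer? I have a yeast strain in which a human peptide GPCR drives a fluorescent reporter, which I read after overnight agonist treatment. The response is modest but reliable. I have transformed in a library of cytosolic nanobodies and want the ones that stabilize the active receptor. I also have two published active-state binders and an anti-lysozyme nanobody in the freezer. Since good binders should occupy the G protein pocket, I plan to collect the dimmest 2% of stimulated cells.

Measure which way your two known binders move the reporter before you choose a gate, because the best clones may be the brightest. Human receptors often reach the yeast surface poorly, and a coexpressed stabilizer can apparently chaperone more of them there. Below reporter saturation:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Extra receptor can outweigh competition with G protein, raising agonist-driven output twofold to more than tenfold with no basal increase. Other receptor-nanobody pairs inhibit, so the binding site cannot tell you the direction.

1. Express both binders and the anti-lysozyme control in your library format, and titrate agonist. Calculate (binder − background)/(control − background) separately at zero and maximal agonist.
2. If the stimulated ratios exceed one, collect bright cells with agonist present. Put the cutoff where the known binders are most enriched over the control, then loosen it to retain twofold enhancers. If they inhibit, collect dim cells. If they give no usable guidance, keep both tails separately.
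3. Counter-sort any bright pool without agonist, keeping cells at control baseline to remove constitutive activators.
4. Retransform individual clones. Call an enhancer a hit if its maximal output is reproducibly higher and its basal output is unchanged. Start with a twofold threshold and adjust it for control variability.
5. Measure surface receptor with and without nanobody, for example with a small luciferase fragment on the receptor's extracellular end and its partner anchored in the periplasm. Surface gains should track signaling gains, and anti-lysozyme should do nothing.
6. Check specificity against an unrelated receptor and conformational preference by an agonist-affinity shift. Brightness proves neither.

The evidence for enhancement is narrow, chaperoning rests on correlation, and this sorting scheme has not been tested on a library. Trust your own calibration, and repeat it whenever the construct changes.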